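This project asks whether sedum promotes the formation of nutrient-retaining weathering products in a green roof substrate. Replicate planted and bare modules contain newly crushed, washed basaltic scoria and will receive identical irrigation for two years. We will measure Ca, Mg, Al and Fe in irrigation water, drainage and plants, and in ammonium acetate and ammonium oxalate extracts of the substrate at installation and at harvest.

The primary outcome will be the planted mean minus the bare mean at harvest for each extractable pool, with a confidence interval based on modules. It will be interpreted as a relative planting effect.

Change since installation will not be used to quantify weathering products. Even washed scoria may begin with high extractability, probably from crushing, and lose it under irrigation. That loss can outweigh any gain from new solids.

All samples will undergo identical extraction. Moles per module will equal blank-corrected molarity multiplied by extract volume in litres and by the ratio of module to subsample dry mass. Installation and harvest pools will appear together, named by reagent, with their difference labelled net change in extractability.

Minimum element release will be reported separately as drainage export minus inputs plus plant uptake.

Any claim of new phases will require support from grain imaging and from extract element ratios compared with the scoria's glass and minerals. Otherwise, formation will remain unresolved, and harvest pools will only set a ceiling on the secondary material recovered.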